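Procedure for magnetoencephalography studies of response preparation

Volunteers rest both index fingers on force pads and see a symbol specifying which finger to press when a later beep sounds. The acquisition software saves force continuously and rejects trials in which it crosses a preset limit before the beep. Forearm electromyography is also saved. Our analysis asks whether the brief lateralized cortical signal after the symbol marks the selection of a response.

1. Start with the retained trials. A volunteer can press faintly with the cued finger while staying under the limit, and the resulting motor and tactile activity is also lateralized.
2. Zero each pad before the symbol appears, because zeroing afterward can hide an early press.
3. Classify the instructed side from force during the symbol and waiting periods, using cross-validated linear discriminant analysis. Fit every volunteer individually, since only some may have this habit.
4. Repeat using electromyographic amplitude, which can reveal contractions that never load the pads.
5. Judge both accuracies against shuffled-label distributions, because finite samples can exceed 50% by luck.
6. Overlay each finger's traces on the cortical time course to see whether they diverge at similar times.
7. Check whether the cortical signal persists in volunteers whose force and muscle records are uninformative. This comparison matters most for a selection claim. If the signal appears only in the others, report that it may reflect movement, while noting that the link is correlational.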